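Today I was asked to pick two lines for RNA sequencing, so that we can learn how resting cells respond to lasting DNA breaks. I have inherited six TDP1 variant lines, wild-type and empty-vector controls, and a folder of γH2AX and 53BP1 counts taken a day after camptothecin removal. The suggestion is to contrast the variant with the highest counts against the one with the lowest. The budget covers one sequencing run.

My whole contrast depends on the low-count line having actually rejoined its DNA, and all I know is that its foci cleared. Two markers from one pathway could go quiet together in that genotype alone. I might sequence two damaged lines, or even label them backwards.

So I need neutral comets on all eight before choosing, most of all on the apparently recovered ones. I'll pilot 25 µM camptothecin for an hour and adjust until tails are clear without saturating. Then I'll collect untreated, washout and 24-hour serum-free recovery samples, with vehicle controls and matching coverslips, on three separate occasions. Apoptotic-looking comets get their own tally.

I'll select on mean tail moment above vehicle at 24 hours, and note what fraction of the washout excess that represents. If a line has tails without foci, I'll check it by premature chromosome condensation.

The evidence for this mismatch is limited, and faulty signaling is an untested explanation. My side-by-side measurements will tell me whether it affects these lines. The sequencing order can wait.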